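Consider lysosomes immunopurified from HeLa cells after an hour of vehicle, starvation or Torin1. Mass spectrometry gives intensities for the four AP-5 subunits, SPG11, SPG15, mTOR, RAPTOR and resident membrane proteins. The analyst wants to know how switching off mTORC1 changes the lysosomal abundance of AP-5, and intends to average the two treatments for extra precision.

Each intensity arises roughly as lysosomes recovered times protein bound per lysosome. Dividing by resident membrane protein intensity therefore estimates binding, B. Binding of Rag partners may in turn depend on how much access mTORC1 leaves them. Starvation removes mTORC1, while Torin1 locks it in place. For R = B(treated)/B(vehicle), we thus expect R > 1 with starvation and R < 1 with Torin1 across all six subunits. Averaging could cancel two real effects. Calculate R separately by treatment and replicate, checking mTOR and RAPTOR retention alongside. Opposing movements would fit competition without proving it.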